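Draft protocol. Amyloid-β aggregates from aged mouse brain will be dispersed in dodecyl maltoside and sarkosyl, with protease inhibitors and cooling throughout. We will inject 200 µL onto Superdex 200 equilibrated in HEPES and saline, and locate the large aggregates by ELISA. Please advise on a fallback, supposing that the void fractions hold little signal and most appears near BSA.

Comments. Proteolysis is the obvious worry, but cooling and inhibitors make it an unlikely explanation.

More relevant is that the dispersing agents are supplied only in the injection. Adhesive particles that move ahead of such agents can lodge on the resin until overtaken by them. Your large aggregates might thus emerge with the micelles, and you would wrongly decide that extraction had broken them up.

Large, detergent-treated prions from late-disease brain can elute near BSA, apparently by this route, though not every lab agrees. Small prion oligomers can also be real, notably in early infection. For amyloid-β either outcome is possible, so obtain a size off the column before changing the extraction.

1. Assay from before the void until well after the micelles, labelling fractions by volume only.
2. If using light scattering, inject detergent alone. Do not assign a peak that it reproduces to protein.
3. Repeat with both detergents in the running buffer. Earlier elution would suggest adsorption.
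4. Run the load and peak on iodixanol velocity gradients, one with detergent, beside monomer and standards. Match sample density to the top layer.
5. If the peak material sediments rapidly, report the sedimentation bound as its size.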